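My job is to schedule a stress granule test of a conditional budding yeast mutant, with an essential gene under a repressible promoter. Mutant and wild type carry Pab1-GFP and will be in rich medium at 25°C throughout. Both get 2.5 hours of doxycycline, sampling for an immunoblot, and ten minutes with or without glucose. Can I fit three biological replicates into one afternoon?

My reference cells sit through the whole inactivation step. If such a step blunts their response, a real defect disappears, much as a splicing suppressor looks inert beside a control insert that also suppresses. With temperature-sensitive yeast, an hour at 37°C can do this to granules, and I would cut it to ten minutes.

But that inhibition requires heating, and these cultures never leave 25°C. Doxycycline for this long is compatible with granule formation, so I have no reason to shorten the incubation.

I'll start the three pairs at noon, 12:45 and 1:30, and take each for blotting and starvation 2.5 hours later. Staggering the washes will let me image every sample at ten minutes, collecting at least 100 cells for blind scoring. I should finish by five.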